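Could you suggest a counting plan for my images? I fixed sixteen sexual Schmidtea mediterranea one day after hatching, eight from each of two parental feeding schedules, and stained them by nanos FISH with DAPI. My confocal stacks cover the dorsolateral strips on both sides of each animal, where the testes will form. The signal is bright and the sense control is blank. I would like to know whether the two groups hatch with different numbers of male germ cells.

Count every nucleus surrounded by nanos signal in those strips, and take the total as the animal's male germ cell number. Your existing stain is sufficient.

A nanos count does go wrong in the ventral region beside the hatchling brain, where the ovaries form. More than half of the labeled cells there lack piwi-1 and are probably somatic, so female counts need both probes. Your stacks are dorsolateral, where essentially every nanos-positive cell also expresses piwi-1. You need neither a second probe nor a correction.

Code the files so that the scorer cannot tell which feeding group they came from, and set the same anatomical boundaries and signal threshold for all animals. Move through individual sections, marking each nucleus once even when it spans several planes. Add the left and right sides together.

Then plot the sixteen totals and report the difference between groups with a confidence interval. If hatchlings share an egg capsule or a parental dish, account for that grouping, since they are not independent replicates of the feeding schedule.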